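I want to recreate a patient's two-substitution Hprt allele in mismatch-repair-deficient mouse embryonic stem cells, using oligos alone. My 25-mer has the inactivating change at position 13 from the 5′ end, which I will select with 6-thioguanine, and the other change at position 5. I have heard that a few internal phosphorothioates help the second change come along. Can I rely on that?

Without them, expect only about one edited colony in ten to have both changes. The oligo is cut internally, so capping its end will not help. Put phosphorothioates at linkages 5–6, 6–7 and 7–8, with a locked nucleic acid at position 13. That gives about nine in ten at one locus, and Hprt may or may not match it. Transfect with and without the phosphorothioates, count colonies per cell plated, and sequence about 20 each. Unless the plain oligo already suffices, take the protected one if it clearly improves the share and provides enough clones.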